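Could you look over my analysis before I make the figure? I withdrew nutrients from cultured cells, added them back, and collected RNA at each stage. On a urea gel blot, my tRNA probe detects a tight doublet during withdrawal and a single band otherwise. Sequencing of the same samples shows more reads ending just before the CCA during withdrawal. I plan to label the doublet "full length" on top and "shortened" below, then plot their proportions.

Your reads suggest tail loss, but they cannot tell you which band carries it. Close tRNA bands need not run in order of length. In starved Trypanosoma brucei, threonine tRNA without its three terminal nucleotides runs above the intact form on 8% polyacrylamide with 7 M urea. Folding that survives the urea may be responsible, although this is unproven. Establish the order for your own tRNA as follows.

1. Deacylate the RNA with mild alkali. Any separation due to charging should disappear.
2. Ligate an adapter with a splint that demands the whole CCA tail, and rerun the sample beside an unligated portion. Only intact tRNA should shift. This is the deciding experiment.
3. Hybridize leader and trailer probes to check that the unshifted band is not a precursor.
4. Confirm that this band rises and falls with the tailless reads. Compare trends only, since libraries are biased.

When these agree, label the figure and plot trimmed signal divided by trimmed plus intact signal, wherever the trimmed band lies.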